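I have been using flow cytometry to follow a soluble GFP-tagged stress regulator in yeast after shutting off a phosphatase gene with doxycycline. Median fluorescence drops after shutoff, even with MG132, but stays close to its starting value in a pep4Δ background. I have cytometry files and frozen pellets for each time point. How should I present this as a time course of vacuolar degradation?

Establish the location first, because whole-cell fluorescence cannot supply it. Deleting PEP4 might preserve your regulator by changing nutrient signaling, although that mechanism remains untested.

Repeat the shutoff under a microscope with CMAC, and see whether the preserved signal collects inside vacuoles. In cells with Pep4, look for luminal GFP, and blot your pellets for a Pep4-dependent 27 kDa GFP fragment. Compare phosphatase-treated and untreated extracts too, since reduced phosphorylation in pep4Δ suggests an upstream effect. If the signal stays cytoplasmic, label your curves "Pep4-dependent loss" and leave the compartment open.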